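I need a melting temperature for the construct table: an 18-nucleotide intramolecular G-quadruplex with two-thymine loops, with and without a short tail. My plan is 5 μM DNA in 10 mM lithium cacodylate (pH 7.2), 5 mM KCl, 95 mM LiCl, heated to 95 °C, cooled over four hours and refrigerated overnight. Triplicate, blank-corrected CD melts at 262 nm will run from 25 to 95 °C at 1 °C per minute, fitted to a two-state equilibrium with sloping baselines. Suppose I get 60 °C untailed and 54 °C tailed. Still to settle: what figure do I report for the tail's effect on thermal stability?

The difference between two fitted midpoints measures thermal stability only if the DNA keeps pace with the ramp. If unfolding lags, heating curves shift upward, and a tail that merely speeds unfolding could appear destabilising. Neither triplicates nor a good two-state fit would expose this.

The size of the shift is roughly the heating rate multiplied by the relaxation time near the midpoint. At 1 °C per minute, explaining a 6 °C gap would require the constructs' relaxation times to differ by about six minutes. Serious lag is typical of multistranded quadruplexes, whose strands must find each other, and of some long or exceptionally stable folds. A short intramolecular quadruplex with two-thymine loops should relax in roughly seconds to tens of seconds at 54 to 60 °C, even in 5 mM potassium. That implies an error of a few tenths of a degree, partly shared by both constructs. Recording the cooling curve on one sample of each would document reversibility at little cost.

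A second consideration is that parallel quadruplexes can stack end to end, and tails discourage this, so some of the difference could reflect lost stacking. At 5 μM strand and low potassium, however, such dimers are likely to be a minor population by the melting temperature. Both midpoints also leave enough room within the 25 to 95 °C range to define the folded and unfolded baselines.

The figure to report is therefore ΔTm = −6 °C, tailed minus untailed, meaning that the tail lowers the melting temperature from 60 to 54 °C. The table should give the uncertainty from the triplicates and specify CD at 262 nm, 5 μM DNA, 10 mM lithium cacodylate at pH 7.2, 5 mM KCl, 95 mM LiCl and heating at 1 °C per minute.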